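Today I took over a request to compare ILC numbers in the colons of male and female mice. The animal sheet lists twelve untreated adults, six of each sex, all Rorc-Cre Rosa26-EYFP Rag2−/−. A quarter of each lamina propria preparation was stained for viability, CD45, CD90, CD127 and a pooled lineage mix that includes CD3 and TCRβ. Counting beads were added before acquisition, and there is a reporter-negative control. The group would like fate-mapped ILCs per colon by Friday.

The entry that matters on the sheet is Rag2−/−. Without RAG2, these mice cannot assemble antigen receptor genes and have no mature T cells. None has received transferred cells, either, since they are untreated.

That settles the concern I would otherwise have about this panel. In reporter mice with T cells, αβ T cells carry EYFP and greatly outnumber ILCs. Some turn down CD3 and TCRβ together and land in the lineage-negative gate, where CD90 and CD127 cannot distinguish them. They can be something like 40–80% of the events, though the evidence for that range is slim. There I would need CD5 in a separate channel, would keep the negative cells, and would measure the contamination in each animal. Here there are no T cells to remove, so the standard analysis stands and nothing needs restaining.

I will work through it in this order.

1. I will check compensation and acquisition stability, and then select live, single, CD45-positive cells.
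2. I will take the lineage-negative events and set the EYFP boundary with the reporter-negative control.
3. I will confirm that the EYFP-positive population has the expected lymphocyte scatter and CD90 and CD127 staining, using the same gating for both sexes.
4. I will divide the gated cell events by the bead events and multiply by the beads added. Multiplying by four then gives cells per colon, because a quarter was stained.
5. I will plot one value per mouse and report the difference between the sexes with a confidence interval, without subtracting any allowance for T cells.

The legend will give the genotype and show the gates. I will call the population Rorc fate-mapped ILCs. It includes cells that once expressed RORγt and have since stopped, so a count of current ILC3s would need an RORγt stain.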